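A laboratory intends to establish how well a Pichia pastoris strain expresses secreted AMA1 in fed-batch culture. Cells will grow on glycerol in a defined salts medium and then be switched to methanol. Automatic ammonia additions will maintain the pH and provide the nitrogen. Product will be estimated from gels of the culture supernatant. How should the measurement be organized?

The usual approach is a single gel at harvest, which assumes that whatever is secreted stays there. In this kind of culture, AMA1 can be abruptly and totally proteolyzed.

Let P be the amount of product, s its secretion rate and k its degradation rate constant. Then dP/dt = s − kP. While k is negligible, P climbs. If k jumps, P collapses toward s/k, which may be undetectable. A tiny s gives the same blank endpoint, so only earlier samples can separate the two.

Therefore, run reducing gels on pilot samples taken every few hours. A band that forms and is then lost indicates degradation. Assay ammonium too, since depletion preceding the collapse supports nitrogen shortage and a plentiful supply points elsewhere.

After a collapse, the first remedy to try, though unproven by itself, is 5 g/L ammonium chloride in the initial medium. It adds both nitrogen and salt, so include a culture with 5.5 g/L sodium chloride, plus an unsupplemented one that must lose product again. Protection by ammonium chloride alone implicates ammonium, by both suggests salt, and by neither suggests another cause. Adopt the supplement if more intact protein remains.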